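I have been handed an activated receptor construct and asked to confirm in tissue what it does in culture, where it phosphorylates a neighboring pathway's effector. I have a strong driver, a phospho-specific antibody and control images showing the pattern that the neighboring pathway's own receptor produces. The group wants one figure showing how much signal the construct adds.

Before I measure an addition, I should ask what happens to the signal already there. If both receptors need the same co-receptor, I am about to flood a fixed supply with a competitor. Resting cultures would hardly register that cost.

So I need separate forecasts for the native output that remains and the construct's own output. The latter could be tiny if its preferred substrate is abundant, leaving the total below control.

I will mark the expressing cells, inspect bright territory for losses and inspect dim territory for gains. Unmarked neighbors will tell me whether a blank patch is just bad staining, and knocking down the native receptor will show me what true loss looks like.

The key follow-up is to express more co-receptor, both alone and with the construct. If signal returns only where I had lost it, or overshoots in the combination, sequestration becomes plausible. I still could not exclude that I had simply made the construct work better. Any claim about the receptor's everyday role will have to wait for its loss-of-function mutant.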